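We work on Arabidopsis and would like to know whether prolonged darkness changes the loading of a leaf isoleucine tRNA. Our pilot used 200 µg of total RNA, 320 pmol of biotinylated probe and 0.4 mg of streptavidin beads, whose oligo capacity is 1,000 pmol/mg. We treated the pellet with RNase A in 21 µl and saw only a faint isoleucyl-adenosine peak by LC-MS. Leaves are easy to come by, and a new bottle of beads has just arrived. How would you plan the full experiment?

Harvest more leaves and try 400 µg of RNA per sample, with the pellet unchanged. You need roughly 1.25 × 320 pmol ÷ 1,000 pmol/mg, or 0.4 mg of beads. Going beyond that captures little extra, and when digestion happens on the beads in so little liquid, doubling them can leave you under half the signal.

This penalty is not established for plant tRNA, so first split one extract across 0.2, 0.4 and 0.8 mg, three tubes each. Use the least that approaches the top signal, and equal RNA, for both light and dark plants.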